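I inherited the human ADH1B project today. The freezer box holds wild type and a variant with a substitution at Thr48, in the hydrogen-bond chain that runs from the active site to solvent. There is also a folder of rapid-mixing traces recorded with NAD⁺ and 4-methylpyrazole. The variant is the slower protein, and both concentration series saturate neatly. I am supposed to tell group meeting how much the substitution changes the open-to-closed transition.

The natural first move is to divide one plateau by the other. But what am I timing? The enzyme binds NAD⁺, closes, captures the inhibitor and then sheds a proton through the very chain we altered. Saturation only removes the wait for capture. A sluggish first-order step afterward would give equally neat curves.

What I need most is different chemistry, because a motion completed before capture cannot depend on which ligand arrives. I will mix each protein with a grid of NAD⁺ and trap concentrations, watching tryptophan fluorescence, and compare 4-methylpyrazole with trifluoroethanol (no adduct) and caprate (no proton to lose).

If the limiting rates agree, the old assay stands. If they differ, I will take the fastest trap and globally fit its full time courses to the numerically integrated mechanism, with separate fluorescence factors for each species. Any model needing very different closing constants for different traps gets discarded.

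My slide should say that these estimates assume capture follows closure, and that my best trap might still slow things somewhat.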